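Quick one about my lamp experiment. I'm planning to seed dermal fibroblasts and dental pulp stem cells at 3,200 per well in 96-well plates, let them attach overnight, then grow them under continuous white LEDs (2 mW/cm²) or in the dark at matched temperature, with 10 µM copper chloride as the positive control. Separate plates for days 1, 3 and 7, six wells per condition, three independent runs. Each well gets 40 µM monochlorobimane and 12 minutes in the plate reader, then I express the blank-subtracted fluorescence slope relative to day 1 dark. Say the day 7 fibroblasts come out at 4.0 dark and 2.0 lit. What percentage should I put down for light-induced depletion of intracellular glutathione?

The arithmetic gives 50%, but that slope is the rate at which the whole well conjugates monochlorobimane. It depends on how many cells are present, as well as on each cell's glutathione and glutathione S-transferase activity. Dividing both groups by day 1 dark only rescales them.

Could cell numbers differ enough to matter? After an hour's exposure they probably wouldn't, but you have a week. Your dark signal has risen fourfold, which is most simply explained by roughly two doublings. If the lit cells doubled only once, they would read 2.0 with exactly the same glutathione per cell. That is quite plausible, since continuous white light generates peroxide in riboflavin-containing medium and can slow growth or kill cells. Real depletion could give the same reading, and the copper control won't distinguish the two because copper can reduce cell number too.

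Add a nuclear count or DNA measurement to the same wells after the kinetic read, divide each slope by it, and compare lit with dark on the same day. Equal cell numbers would mean 50% less signal per cell, whereas half as many cells would mean no decrease. Confirm any remaining drop with a lysate glutathione assay, as transferase activity also affects the slope.

So don't put down a depletion percentage from these data. Report a 50% lower monochlorobimane conjugation rate per well, with glutathione per cell undetermined.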